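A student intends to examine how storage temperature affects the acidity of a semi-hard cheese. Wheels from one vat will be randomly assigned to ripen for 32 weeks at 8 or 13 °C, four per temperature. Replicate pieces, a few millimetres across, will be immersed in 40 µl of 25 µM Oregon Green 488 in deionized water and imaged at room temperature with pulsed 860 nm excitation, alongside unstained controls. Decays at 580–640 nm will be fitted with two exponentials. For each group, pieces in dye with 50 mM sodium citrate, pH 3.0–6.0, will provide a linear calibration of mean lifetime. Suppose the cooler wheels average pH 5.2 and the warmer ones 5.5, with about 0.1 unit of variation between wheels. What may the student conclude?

Could the staining solution itself reset the pH? Although no buffer is added, cheese is strongly buffered by casein, phosphate and lactate. A piece this size takes roughly micromoles of acid or base to shift by one unit, whereas the drop contains one nanomole of dye in water with negligible buffering. Dilution may raise pH slightly by altering ionic strength and mineral equilibria, but it acts similarly on both groups and would not plausibly create the gap.

Calibrating in each group's own cheese, at the pH the mixtures actually reach, allows for ripening-related effects on the dye, and unstained controls cover background fluorescence. The wheels are randomized, independent replicates. With four per group and a standard deviation near 0.1, the difference has a standard error of about 0.07 and a 95% confidence interval of roughly 0.1–0.5 unit.

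The student may conclude that, for this vat, ripening for 32 weeks at 13 °C left the cheese less acidic than ripening at 8 °C, by about 0.3 pH unit.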